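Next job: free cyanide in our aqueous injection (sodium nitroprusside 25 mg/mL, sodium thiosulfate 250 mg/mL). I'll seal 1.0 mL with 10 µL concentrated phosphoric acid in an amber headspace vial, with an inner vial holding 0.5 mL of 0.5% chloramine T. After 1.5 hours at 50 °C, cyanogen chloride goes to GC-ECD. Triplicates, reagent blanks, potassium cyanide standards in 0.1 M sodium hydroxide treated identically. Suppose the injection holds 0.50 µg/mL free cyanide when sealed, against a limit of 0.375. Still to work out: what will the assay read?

The reading can't be trusted to be 0.50 µg/mL, and could falsely pass the batch.

Does the formulation behave like the standards? Acidified thiosulfate releases sulfur dioxide, which reduces chloramine T. Roughly 150 µmol of acid and at least 1,000 µmol of thiosulfate face only about 10 µmol of reagent, so substantial loss is plausible. Sulfur species can also convert cyanide to thiocyanate. Both push the reading down. Conversely, nitroprusside holds roughly 11 mg/mL of bound cyanide, so releasing just 0.005% during heating would double the analyte. Standards and blanks share neither effect.

The net bias needs measuring. Check spike recovery in the formulation and vary incubation time, switching to a mild, acid-free separation if recovery is poor or cyanide keeps forming.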